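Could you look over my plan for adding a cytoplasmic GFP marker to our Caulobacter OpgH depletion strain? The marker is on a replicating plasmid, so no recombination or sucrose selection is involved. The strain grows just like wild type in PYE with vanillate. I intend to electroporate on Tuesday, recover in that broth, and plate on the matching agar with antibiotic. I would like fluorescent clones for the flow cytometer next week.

Move this transformation into M2G containing 0.5 mM vanillate. Grow the recipient in it, recover the pulsed cells in it, and use it for selection and restreaking with your antibiotic. Give the plates three to five days at 30°C.

Healthy growth in PYE does not tell you that this strain can get through transformation there. Making derivatives can fail in PYE just as the original construction can, possibly because of its low osmolarity, and the trouble has not been pinned to the sucrose step. Once a clone is verified, PYE with vanillate is fine for your cytometry cultures.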